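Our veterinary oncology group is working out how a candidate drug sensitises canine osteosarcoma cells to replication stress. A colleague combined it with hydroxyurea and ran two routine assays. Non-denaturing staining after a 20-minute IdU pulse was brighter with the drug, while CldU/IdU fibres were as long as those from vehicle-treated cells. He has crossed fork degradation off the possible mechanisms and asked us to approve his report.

The usual practice is to read unchanged fibre length as protection, but this fails when only one nascent strand is destroyed. Its labelled partner still stains from end to end. That partner would also be single-stranded, which could explain the brighter nuclei here.

Before approval, he should repeat the fibres with S1 nuclease, which digests such strands.

1. Stall labelled cells with drug or vehicle, each with and without the MRE11 inhibitor mirin at 50 µM. Keep unstalled controls, and choose a duration that gives no breaks by neutral comet.
2. Permeabilise for 5–10 minutes in buffer with 0.5% Triton X-100, then rinse with PBS and S1 buffer.
3. Apply 20 U/mL S1 or buffer alone for half an hour at 37°C, then wash, harvest and spread.
4. Compare IdU lengths in two-colour fibres between identically processed drug and vehicle samples.

Degradation is supported if shortening emerges only with S1 and mirin prevents both it and the brighter staining. That staining check helps distinguish it from gaps, which expose parental DNA. The approach has had little validation, so he must determine the effect size in dog cells himself.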